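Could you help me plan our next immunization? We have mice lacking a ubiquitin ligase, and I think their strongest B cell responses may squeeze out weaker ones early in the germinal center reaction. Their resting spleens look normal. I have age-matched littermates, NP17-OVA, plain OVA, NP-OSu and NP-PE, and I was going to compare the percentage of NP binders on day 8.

Set the NP17-OVA aside. It nearly excludes OVA-specific cells even in controls, leaving your knockout little to squeeze out. The essential step is finding densities where both populations persist.

1. React NP-OSu (100 mM in DMSO) with OVA (10 mg/mL in carbonate buffer, pH 8) at 1:1, 5:1 and 10:1 molar ratios overnight at room temperature. Clear the precipitate and dialyze against PBS.
2. Estimate loading as (A430/4230)/(A280/30590), aiming near 3 and 9.
3. Because these values are nominal, try each batch in wild-type mice, giving 100 µg intraperitoneally, mixed 1:1 with alum. Keep one where OVA leads on day 8 and one where NP leads, with both readily detectable.
4. Immunize both genotypes with each. Stain with NP-PE and fresh OVA-PE tetramers in parallel tubes, gating live B220+ Fas+ GL7+ cells.
5. Compare each animal's ratio of usual winner to runner-up between genotypes.

Your hypothesis predicts a shift toward OVA at low loading and toward NP at higher loading. Also check naive precursors and serum IgG1 against both targets, and confirm by ELISA that OVA epitopes remain accessible.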